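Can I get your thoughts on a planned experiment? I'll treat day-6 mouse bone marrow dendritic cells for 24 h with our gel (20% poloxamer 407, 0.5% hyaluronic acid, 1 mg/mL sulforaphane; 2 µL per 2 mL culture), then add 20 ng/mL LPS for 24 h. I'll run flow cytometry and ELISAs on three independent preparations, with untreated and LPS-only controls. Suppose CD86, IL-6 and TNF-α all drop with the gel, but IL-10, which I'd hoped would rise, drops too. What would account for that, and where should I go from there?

Your thousandfold dilution gives 1 µg/mL sulforaphane, about 5.6 µM, with 0.02% poloxamer and 5 µg/mL hyaluronic acid. That is an active sulforaphane concentration, enough to engage Nrf2 and dampen TLR4 and NF-κB signalling. LPS induces IL-10 as well as IL-6 and TNF-α, so weakening the upstream response can lower all three.

With everything falling, I would consider cell death, since your ELISAs compare equal volumes and fewer living cells would look like suppression. Halving cytokine output that way would take losing around half the cells. Sulforaphane toxicity is generally more of a concern at roughly 10 to 20 µM and above, and this much poloxamer is usually well tolerated. Some loss over 48 hours is possible, but it is unlikely to dominate. Lower CD86 among live CD11c-positive cells would also show a change that cell loss alone doesn't readily explain.

Your treated wells also differ from the LPS-only wells by the carrier, whose effects won't cancel. Endotoxin or stimulatory hyaluronan fragments could cause tolerance during the first 24 hours, blunting the later LPS response. At this dilution, though, that would require quite dirty material. Even 10 EU per mg of hyaluronic acid would deliver only about 5 pg/mL endotoxin, well below usual tolerising doses. Sulforaphane is the likelier cause, although this design formally tests the whole formulation.

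I would read the result as broad suppression of LPS activation, with IL-10 falling as part of that response. It gives no evidence of an IL-10-driven regulatory state, but it doesn't exclude tolerogenic function either. Next, compare blank gel, matched free sulforaphane and loaded gel, with and without LPS, recording live-cell counts. Add a short dose series, Nqo1 or Hmox1 expression and an early cytokine time point. If tolerance is your goal, wash the treated cells and test T-cell proliferation and Foxp3 induction in coculture.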